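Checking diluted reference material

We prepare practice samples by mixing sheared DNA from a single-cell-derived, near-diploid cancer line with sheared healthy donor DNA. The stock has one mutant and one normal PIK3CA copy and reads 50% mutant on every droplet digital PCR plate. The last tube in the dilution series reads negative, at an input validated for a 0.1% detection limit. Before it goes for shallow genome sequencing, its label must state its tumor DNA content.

All the tumor DNA in this tube comes from one clone whose mutation the assay demonstrably detects. In patient plasma, a negative locus cannot cap tumor fraction, because the DNA being shed might lack the target or escape the assay. Here the mutation and the rest of the tumor genome are diluted together, so the usual conversion holds.

1. Check the stock and donor-only wells, because they show that this plate distinguishes mutant from normal DNA.
2. Confirm that the tube yielded the required wild-type copy count, because the detection limit depends on amplifiable input.
3. Double the limit, because half the stock's copies are mutant: 2 × 0.1% = 0.2%.
4. Compare that bound with the dilution record, which helps catch pipetting mistakes.
5. Label the tube "tumor fraction below 0.2%" and submit it. The label stands whether ichorCNA later returns zero or a background of a few percent, because this mixture lies far below its working range.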